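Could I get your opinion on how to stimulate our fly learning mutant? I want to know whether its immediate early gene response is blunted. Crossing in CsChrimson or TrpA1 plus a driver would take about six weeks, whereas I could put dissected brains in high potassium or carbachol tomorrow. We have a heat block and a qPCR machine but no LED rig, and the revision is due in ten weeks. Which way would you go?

I'd go with high potassium tomorrow. Six weeks of crosses leaves little room for failure, and direct depolarization tests whether the mutant can mount the transcriptional response at all.

Run mutant and background-matched controls side by side, with ten brains per tube. Rest them for 30 to 60 minutes at 25 °C, then keep them until lysis in normal saline or 90 mM KCl, with NaCl reduced to match. Measure Hr38 and stripe at 60, 90 and 120 minutes from onset, so you can tell blunted from delayed. Plan on 90 minutes for the main comparison, because induction by potassium is slow, and at an hour even wild type may rise too little to reveal blunting. After a wild-type pilot to confirm the timing, aim for five independent days and test the genotype by treatment interaction on ΔCt. Compare baselines too, since a raised baseline can masquerade as weak induction.

Include a milder dose, around 40 mM, because a maximal stimulus can hide a partial defect. Carbachol is the better follow-up if you suspect receptor signaling, though a difference could then simply reflect receptor levels.

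I'd also start the TrpA1 crosses now as insurance, particularly if the reviewers asked for intact animals. Your heat block at about 31 °C will do, with heated controls lacking the driver. That response is faster, so harvest at 60 minutes. CsChrimson is only worth the extra equipment if you need precise timing.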